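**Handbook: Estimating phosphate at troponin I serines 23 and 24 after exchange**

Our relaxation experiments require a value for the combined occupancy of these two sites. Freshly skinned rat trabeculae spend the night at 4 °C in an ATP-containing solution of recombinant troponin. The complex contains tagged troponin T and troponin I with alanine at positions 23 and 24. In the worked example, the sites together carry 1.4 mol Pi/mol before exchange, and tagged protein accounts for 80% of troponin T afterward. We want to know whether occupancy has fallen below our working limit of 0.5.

The usual approach is to multiply the starting phosphorylation by the fraction of native troponin left. Its weakness is the assumption that incoming protein stays unphosphorylated. With wild-type troponin, fresh tissue and ATP, that can fail overnight, probably because kinases retained in the muscle keep working in the cold. An unphosphorylated baseline then requires lambda phosphatase after exchange.

Here, the incoming protein has alanine at both sites of interest. Alanine cannot accept phosphate, so use the standard procedure.

1. **Confirm the construct against the stock record.** The reasoning depends on both serines having been replaced, and it applies only to those two positions.

2. **Wash the trabeculae in relaxing solution.** Unbound recombinant complex would otherwise appear on the gel and exaggerate the extent of replacement.

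3. **Determine the exchanged fraction, f.** Divide the tagged troponin T signal by the total troponin T signal, which keeps this measurement independent of troponin I phosphorylation. The example gives 0.80.

4. **Calculate (1 − f) × P, where P is the starting occupancy.** All phosphate at these sites belongs to the remaining native protein, so the estimate is 0.20 × 1.4 = 0.28 mol Pi/mol.

5. **Compare the estimate with the limit.** The batch passes. Even if every remaining native molecule became phosphorylated at both serines overnight, occupancy could reach only 0.20 × 2 = 0.40 mol Pi/mol.

6. **Mount the muscle, set sarcomere length and record relaxation.** No phosphatase treatment is needed. It would also strip phosphate from myosin-binding protein C, troponin T and the regulatory light chain, and could alter the kinetics you want to measure.

7. **Record f and P alongside the result.** Label the value as a calculated occupancy of serines 23 and 24, so that readers do not mistake it for a measurement of total troponin I phosphate.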